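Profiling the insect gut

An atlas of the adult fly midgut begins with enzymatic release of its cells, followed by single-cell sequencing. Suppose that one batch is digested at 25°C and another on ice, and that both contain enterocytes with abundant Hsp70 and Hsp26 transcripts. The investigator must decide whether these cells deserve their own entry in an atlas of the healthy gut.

Matching batches cannot settle this, because cold digestion can provoke heat shock transcription as well as its own response. Evidence across species is sparse, so test the gut directly.

Supply 10 mM 4-thiouridine throughout a dark, 30-minute digestion. Methanol fixation and iodoacetamide treatment then make new RNA readable as T-to-C changes. Discard molecules with at least two changes and cluster again with identical settings. Use unlabeled cells to establish background, and flies labeled intact to recognize naturally rapid turnover. A group that disappears, with markers heavily labeled only during digestion, probably arose in the tube.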